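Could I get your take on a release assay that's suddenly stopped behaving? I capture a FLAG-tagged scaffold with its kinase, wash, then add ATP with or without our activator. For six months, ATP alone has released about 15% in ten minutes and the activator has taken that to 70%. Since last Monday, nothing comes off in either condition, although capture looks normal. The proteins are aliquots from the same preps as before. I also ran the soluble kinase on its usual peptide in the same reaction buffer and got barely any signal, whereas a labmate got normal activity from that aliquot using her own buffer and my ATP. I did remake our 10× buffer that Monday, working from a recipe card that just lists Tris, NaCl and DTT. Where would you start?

I'd start with magnesium, which your new 10× buffer appears to lack. Kinases need MgATP, so its absence would explain losing both release and peptide phosphorylation on the day you changed buffer. Your labmate's result shows that the kinase and ATP are fine. The old stock probably contained MgCl2 that never made it onto the card.

The quickest test is the peptide assay in three conditions: your buffer, your buffer plus 10 mM MgCl2, and your labmate's buffer. If magnesium restores activity, repeat the release assay with it, using no ATP, ATP alone and ATP plus activator. You should be back near 15% and 70%, although the exact values may depend on matching the original concentration, so check your old notebook or any leftover stock. Otherwise, 10 mM final, or 100 mM in the 10×, is a sensible default for ATP up to a few millimolar.

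If magnesium doesn't fully rescue it, I'd check these in order:

- The pH may be wrong. Measure the complete 1× mix, including ATP, at assay temperature and aim for your usual value, typically 7.5. Unadjusted Tris base or Tris-HCl will be well off.
- The card may omit something else. Compare it with your labmate's recipe for manganese, BSA, detergent or any cofactor your kinase needs.
- There may be a weighing or stock error, such as too much NaCl or Tris taken from a bottle containing EDTA. Remaking it from fresh stocks, with DTT added on the day, covers these.

In the meantime, try the release assay in your labmate's buffer, since it supports this kinase. If peptide activity returns but release doesn't, check whether your wash buffer came from the same 10× stock, and then try fresh scaffold and activator aliquots.

Once it works, add the missing ingredient to the card and warn anyone else who has used it.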